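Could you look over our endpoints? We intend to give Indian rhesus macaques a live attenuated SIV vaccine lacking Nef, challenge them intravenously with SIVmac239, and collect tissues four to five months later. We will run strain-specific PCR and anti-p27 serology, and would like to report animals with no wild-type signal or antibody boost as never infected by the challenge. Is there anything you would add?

I would add two assays and a control group. Among animals meeting your definition, lymph node CD8+ T cells still respond to Nef, and the likeliest explanation is an infection they suppressed or cleared.

Most importantly, leave some vaccinees unchallenged, matched for vaccine and time since vaccination, because cross-reactivity hasn't been ruled out. Test their tissues blind with the others, including naive and wild-type-infected controls.

Incubate viable mesenteric node cells for 14 hours with challenge-specific Nef 15-mers, overlapping by 11, at 5 µg/ml. Measure IFN-γ, TNF-α, IL-2 and IL-17, accepting CD8+ responses above 0.01% once medium-only background is subtracted for each combination. Also stain spleen for wild-type Nef with KK77. Staining in protected animals rests on informal observations with SIVrtTA only.

Don't reclassify on an assay in which unchallenged vaccinees react similarly. If signals require challenge, report probable controlled or cleared infection and try an intermediate protection category for stain-positive animals. For those with only a T cell response, report it and leave their category alone.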